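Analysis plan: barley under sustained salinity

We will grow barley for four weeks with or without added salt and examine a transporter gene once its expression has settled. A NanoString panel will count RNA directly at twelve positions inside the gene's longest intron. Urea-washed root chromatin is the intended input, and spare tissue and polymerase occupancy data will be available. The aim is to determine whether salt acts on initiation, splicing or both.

**Inputs.** Total RNA from each harvest will also go on the panel. A missing chromatin slope can misleadingly suggest a pure initiation effect, a risk that is untested for this intron.

**Baseline.** We will first correct probe responses with genomic DNA and plot unsalted total RNA. A downward 5'-to-3' profile places lariat degradation above elongation in speed. If neither speed changes, an upward salt/control total RNA ratio then indicates slower splicing. With a flat or upward baseline, we will allow for cancelling gradients.

**Model.** Both ratio profiles will be fitted together to S(x) = F × [(L − x)/v + 1/ks + f × x/kd], for position x in length L. F is initiation, ks splicing rate, kd lariat degradation speed and v elongation speed, constrained by occupancy data. The lariat fraction f is 1 for total RNA and estimated for chromatin, common to both treatments. Variants will set chromatin f to zero, free it, and let salt alter kd.

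**Decision.** Spliced/unspliced ratio times measured mRNA decay rate will estimate splicing separately. We will report altered splicing when this and all variants agree in direction, and initiation alone when it is unchanged and both ratios are flat.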